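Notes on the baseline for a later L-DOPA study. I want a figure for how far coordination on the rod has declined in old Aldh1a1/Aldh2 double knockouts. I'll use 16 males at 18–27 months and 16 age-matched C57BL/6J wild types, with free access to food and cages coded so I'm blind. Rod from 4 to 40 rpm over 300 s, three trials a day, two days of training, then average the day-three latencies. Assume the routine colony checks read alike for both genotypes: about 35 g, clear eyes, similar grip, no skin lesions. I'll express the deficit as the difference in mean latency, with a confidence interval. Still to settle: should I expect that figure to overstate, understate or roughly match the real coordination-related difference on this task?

I'm asking what, besides coordination, could make one genotype fall sooner. Weight and strength come to mind first, since heavier or weaker mice tend to leave an accelerating rod earlier. To account for much of a deficit, though, I'd need a consistent difference of perhaps several grams or appreciably weaker grip. Both groups weigh about 35 g and grip alike, so neither explanation holds up. Clear eyes and intact skin also give me no reason to suspect unequal general health.

Could old age push both groups against the floor of the test and shrink the gap? The rod starts at only 4 rpm and gains 0.12 rpm per second, reaching about 11 rpm after a minute. Most animals would have to fall almost immediately for serious compression, which is unlikely in otherwise healthy old mice. Few should last the full 300 seconds either, so I have room in both directions.

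I also wonder whether slower learning could pass for poor coordination. That would matter if the knockouts were still catching up steeply on day three, but six practice trials should remove most of the unfamiliarity, and the training latencies will show me whether the gap has settled.

I expect the difference in mean day-three latency to roughly match the real coordination-related difference on this task. I'll report it with its confidence interval as the deficit relative to age-matched wild-type males at 18–27 months, and use it as the L-DOPA baseline.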